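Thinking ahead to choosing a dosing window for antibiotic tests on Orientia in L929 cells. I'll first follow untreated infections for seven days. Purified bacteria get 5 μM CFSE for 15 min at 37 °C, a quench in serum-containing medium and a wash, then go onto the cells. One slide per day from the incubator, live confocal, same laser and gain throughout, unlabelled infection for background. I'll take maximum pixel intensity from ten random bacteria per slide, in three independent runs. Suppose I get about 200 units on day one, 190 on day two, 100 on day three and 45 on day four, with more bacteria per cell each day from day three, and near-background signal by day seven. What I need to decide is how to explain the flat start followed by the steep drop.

Each bacterium leaves the labelling tube with fluorescein covalently attached to its proteins. It then enters a cell, escapes the endosome, travels towards the nucleus and adjusts before dividing. Until division it keeps its label, and afterwards each daughter inherits about half.

Leakage or protein turnover could dim it without division. However, unreacted dye escapes mostly in the first hours, and the loss between days one and two is only 5%. That rate would have to jump about tenfold to explain the subsequent falls of 47% and 55%, just as bacterial numbers begin rising. Cumulative photobleaching is no better an explanation, because each bacterium waits in the dark until its slide's single imaging session.

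The likeliest reading is therefore a lag of about two days, followed by replication that dilutes the dye, with roughly one division per day. Three further halvings after day four would leave about six units, consistent with near-background signal on day seven, although the label can no longer track growth by then. Dosing from about day two through day four would test activity against dividing bacteria while the signal remains measurable, and an effective drug should preserve brightness and prevent the rise in numbers.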